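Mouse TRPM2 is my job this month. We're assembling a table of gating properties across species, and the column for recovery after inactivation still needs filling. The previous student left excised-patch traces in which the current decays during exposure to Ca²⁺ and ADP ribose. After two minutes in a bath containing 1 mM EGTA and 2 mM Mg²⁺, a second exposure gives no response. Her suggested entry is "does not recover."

All I can say so far is that it doesn't recover at around nanomolar Ca²⁺. Inactivated human TRPM2 appears to hang on to Ca²⁺ even at that level, yet partly revives at low picomolar concentrations. I don't know whether mouse behaves likewise, so I should test it.

My wash will contain 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES at pH 7.1. I must drop her Mg²⁺, which would occupy the CDTA, and exclude ADP ribose, which helps hold channels in the Ca²⁺-bound inactivated state. All baths will carry 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

After inactivating a patch, I'll give it two minutes of EGTA and a one-second agonist pulse, then two minutes of CDTA and another pulse. A response only to the second would point to trapped Ca²⁺, although removal of a structural metal remains possible. I'll then vary the wash length, keeping pulses scarce because each depletes recovered channels. The table should give the time constant, the plateau and the buffer used.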